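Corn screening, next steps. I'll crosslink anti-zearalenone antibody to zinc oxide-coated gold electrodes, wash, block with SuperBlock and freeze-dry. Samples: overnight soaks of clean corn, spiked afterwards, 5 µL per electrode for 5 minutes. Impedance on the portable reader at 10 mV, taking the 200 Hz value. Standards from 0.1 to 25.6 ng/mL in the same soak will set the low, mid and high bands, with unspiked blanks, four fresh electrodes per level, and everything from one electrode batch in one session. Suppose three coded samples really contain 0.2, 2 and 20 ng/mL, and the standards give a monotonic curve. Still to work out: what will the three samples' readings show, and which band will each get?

The portable reader could report impedance systematically high or low. However, standards and samples share the reader, frequency, electrode batch and session. A gain error or offset therefore affects both equally, and even a smooth nonlinearity is absorbed into the calibration. To change a band, the error would have to drift between readings by an amount comparable to the distance from a band boundary, which is unlikely within one session.

Corn soak also contributes salts and proteins that affect impedance. Here that contribution should cancel, because standards and samples are spiked into the same soak and incubated alike. Spiking after soaking also removes extraction recovery as a difference, although the result will not establish recovery from naturally contaminated grain.

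Finally, the curve may flatten near 20 ng/mL. That would blur the exact concentration, but would change the band only if the response became indistinguishable from the mid-range standards, which is unlikely with tenfold spacing.

The change from blank should be smallest at 0.2 ng/mL, intermediate at 2 and largest at 20, each matching its position on the standard curve, without tenfold steps in signal. With boundaries dividing the range roughly evenly on a log scale, near 0.6 and 4 ng/mL, the samples will be classed as low, mid and high, respectively.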